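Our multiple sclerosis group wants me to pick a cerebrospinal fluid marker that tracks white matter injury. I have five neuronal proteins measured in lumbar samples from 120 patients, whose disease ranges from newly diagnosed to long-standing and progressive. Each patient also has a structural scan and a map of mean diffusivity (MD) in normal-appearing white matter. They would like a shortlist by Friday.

Ordinarily I would rank the protein–MD slopes, but that could reward sensitivity to ventricular size. Enlarged ventricles may dilute proteins and inflate MD through fluid contamination, even with anisotropy masking and white matter volume adjustment.

I will regress ventricular volume on intracranial volume, then fit each protein's model with and without that standardized residual, in identical patients. I will report both slopes with confidence intervals and 1 − (adjusted/unadjusted). If a slope shrinks substantially, I cannot distinguish it from enlargement, although adjusting may also remove real disease signal.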